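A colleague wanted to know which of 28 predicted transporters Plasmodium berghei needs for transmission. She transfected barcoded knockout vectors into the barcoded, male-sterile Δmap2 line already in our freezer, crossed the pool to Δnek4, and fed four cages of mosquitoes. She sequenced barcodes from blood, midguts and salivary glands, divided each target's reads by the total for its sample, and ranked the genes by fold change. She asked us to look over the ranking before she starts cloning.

These counts come from parasites that each carry two barcodes, one for the background and one for the target. Inheritance alone therefore gives the background half the reads at every stage. However, a mutation chosen for male sterility may also act after fertilization. With Δmap2, expect a steady 50% in blood but a lower, erratic share in oocysts and sporozoites. Dividing by total reads then inflates every target and can hide real losses.

Before ranking, she should calculate background reads / (background reads + all target reads) for each cage and stage, using the blood replicates to judge normal scatter. If the share falls or scatters in mosquitoes, she should rebuild the pool in Δhap2, after piloting that cross through to glands. The evidence favoring Δhap2 is limited, so the pilot needs the same calculation.

Meanwhile, she can recompute frequencies among target reads only and compare them with the blood each cage received. That removes the inflation but leaves any genetic interactions, so her hits remain provisional until confirmed with clonal knockouts.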